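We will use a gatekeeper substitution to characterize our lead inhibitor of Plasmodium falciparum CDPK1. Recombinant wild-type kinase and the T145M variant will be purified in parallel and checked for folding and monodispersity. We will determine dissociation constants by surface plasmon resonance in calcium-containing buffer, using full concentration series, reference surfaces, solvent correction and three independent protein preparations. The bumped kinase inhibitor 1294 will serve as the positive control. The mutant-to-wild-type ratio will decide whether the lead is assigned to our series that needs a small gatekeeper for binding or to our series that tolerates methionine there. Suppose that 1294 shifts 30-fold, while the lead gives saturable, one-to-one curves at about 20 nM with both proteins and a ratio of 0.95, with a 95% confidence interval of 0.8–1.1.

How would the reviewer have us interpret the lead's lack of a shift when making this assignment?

An unchanged affinity is informative only if the substitution really restricts the pocket and the assay can report it. The 30-fold shift with 1294 establishes both. Its bulky substituent relies on the space beside threonine 145, and methionine has evidently obstructed that space as intended. A sample mix-up or an ineffective substitution therefore cannot explain the lead's result.

Two different affinities could look alike if the lead were tested only at concentrations that filled both proteins. Here, however, full concentration series define the curves, and 20 nM is comfortably within the usual range of surface plasmon resonance. Nonspecific sticking or a solvent signal could also be indifferent to the gatekeeper, but neither fits saturable, one-to-one binding after reference subtraction and solvent correction. Damaged protein is an equally poor explanation, given the folding checks, three independent preparations and tight binding to the variant. Calcium is present throughout, so the proteins are compared under the same activating conditions.

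The confidence interval makes this a positive finding of similar affinity. It allows at most about a 10% increase in the dissociation constant, which is negligible beside the control's shift. The result does not reveal where or in what orientation the lead binds, but the assignment does not depend on knowing that.

I would conclude with high confidence that the lead does not need a small gatekeeper to bind CDPK1. Assign it to the methionine-tolerant series as proposed.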